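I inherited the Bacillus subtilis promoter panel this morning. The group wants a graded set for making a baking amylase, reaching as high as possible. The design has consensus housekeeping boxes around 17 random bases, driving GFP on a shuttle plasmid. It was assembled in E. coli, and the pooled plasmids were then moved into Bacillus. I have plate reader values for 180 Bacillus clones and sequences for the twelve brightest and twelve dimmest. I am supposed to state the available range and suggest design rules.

What did these clones have to get through to reach my spreadsheet? They had to grow in two hosts, and both recognize these boxes. A design this close to optimal could have lost most of its variants, the strongest especially, and still give me a tidy histogram. The evidence for that comes from just one E. coli setup, so I need to check each host.

The essential job is a comparison with libraries that should be harmless. I'll remake ours beside one with 15 bp spacers and one with the random stretch but no boxes. I'll use equal DNA, the same competent cells and three independent assemblies. At each transformation, our colony count divided by the control count estimates survival. A gap wider than the replicate spread would point to selection.

The existing sequences won't settle this, since bright and dim clones could share whatever let them live. I need about fifty unselected clones per library from each host. I'll compare motif frequencies against 1/4^k, for k particular bases at one position, and against the boxless clones in case the oligos were skewed.

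If something like the extended −10 motif is everywhere, I mustn't recommend it as a booster. It could be a brake. I'd hold it constant, randomize the rest, and measure what happens to output.

Could I just weaken the ribosome binding site? It is worth rebuilding that way, with our current winner recloned for reference. If better promoters turn up only then, protein load was the limit. If the top stays put, I still haven't shown a real maximum, since the trouble could be transcription or the RNA. Picking more colonies won't bring back dead variants either.

If counts and composition agree with the controls, I'll summarize the 180 normally. If they don't, I'll write "strongest recoverable with this plasmid and cloning route" and label it a lower bound. Should the group need more, I could try direct single-copy integration in Bacillus. That fix is unproven, so I'd believe it only once its yields and sequences came close to those of its own controls.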